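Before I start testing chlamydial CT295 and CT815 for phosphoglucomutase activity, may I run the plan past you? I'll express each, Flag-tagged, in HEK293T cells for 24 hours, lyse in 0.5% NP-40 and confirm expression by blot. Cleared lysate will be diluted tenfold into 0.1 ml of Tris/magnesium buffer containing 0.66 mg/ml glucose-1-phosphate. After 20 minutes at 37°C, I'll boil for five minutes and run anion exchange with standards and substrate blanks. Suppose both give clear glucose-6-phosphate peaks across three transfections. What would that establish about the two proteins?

I'll follow a glucose-1-phosphate molecule into the tube. It meets about 10 µl of cleared HEK293T lysate, containing the tagged protein along with the cell's soluble enzymes. One of those is human phosphoglucomutase, chiefly PGM1. With a Flag pull-down I would wonder about traces sticking to the beads, but this plan has no purification, so the host enzyme comes along in full.

Would it still be working? Mild NP-40 lysis releases it intact, clearing leaves it in the supernatant, and dilution lowers the detergent to 0.05%. It then gets magnesium, roughly 2 mM substrate and 20 minutes at its normal temperature. Omitting glucose-1,6-bisphosphate may slow it, but already phosphorylated enzyme and cofactor carried over in the lysate should support turnover. Boiling stops it only after the product has formed.

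Is that enough to see? As a rough estimate, 10–50 µg of lysate protein with an activity of tens of nanomoles per minute per milligram would make several to tens of nanomoles of glucose-6-phosphate from about 200–250 nmol of substrate. That should be a clear peak. The substrate blanks contain no host enzyme and would look clean, the blot shows only expression, and three transfections would simply reproduce the background.

I would therefore conclude that the peaks establish nothing about the activity of either CT295 or CT815, since I expect untransfected lysate to give one too. I would capture each protein on anti-Flag beads, wash thoroughly and assay the peptide eluate with glucose-1,6-bisphosphate supplied. Empty-vector and unrelated Flag-protein preparations, processed identically, would reveal residual host enzyme, and a known phosphoglucomutase would serve as the positive control. I would compare early rates so that equilibrium doesn't hide differences. Activity above the negative controls that scales with tagged protein and disappears when the predicted catalytic serine is mutated would justify the assignment.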